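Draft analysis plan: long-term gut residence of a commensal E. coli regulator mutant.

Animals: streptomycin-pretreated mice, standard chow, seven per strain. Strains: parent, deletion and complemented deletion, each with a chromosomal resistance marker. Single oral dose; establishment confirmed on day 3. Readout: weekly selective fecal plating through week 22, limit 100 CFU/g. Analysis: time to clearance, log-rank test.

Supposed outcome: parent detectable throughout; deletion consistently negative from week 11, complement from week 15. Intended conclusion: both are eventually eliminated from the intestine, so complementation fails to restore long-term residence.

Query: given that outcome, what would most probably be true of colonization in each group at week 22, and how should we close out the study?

The parent is detectable throughout, so it should still be resident at week 22. The other two groups need more thought, because I am comparing a population I can count with populations that have fallen below 100 CFU/g of feces. The log-rank test would treat that crossing as elimination, although it only measures the end of detectable shedding.

Could the negatives be technical? Chromosomal markers are generally stable, so marker loss across two whole groups seems unlikely. Failed inoculation is excluded by the day 3 counts. An occasional poor pellet would not explain many consecutive negative weeks either. I believe the decline in shedding.

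But the gut at week 22 differs from the gut these strains first colonized. Streptomycin was only a pretreatment, so competitors have had months to recover. A less fit strain could be pushed out of the lumen while a small population survives in cecal or colonic mucus, shedding too little to register. Repeated negatives cannot exclude a reservoir that stays below the limit. The complement also lasts four weeks longer than the deletion, which could reflect partial rescue, with expression differing from that of the native gene.

I therefore expect the parent to remain colonized, and I think low-level persistence in at least some deletion and complemented mice is more likely than complete elimination from both groups, though my confidence is only moderate.

Before ending the study, I would house the negative mice individually and give streptomycin again, assuming the strains are resistant as usual in this model, then keep plating for a week or two. Removing competitors should let survivors rebound. At necropsy I would culture cecal and colonic tissue with enrichment, confirming the genotype of anything recovered. Unless both come back negative, the conclusion should be loss of detectable shedding, delayed by complementation, with elimination unproven.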